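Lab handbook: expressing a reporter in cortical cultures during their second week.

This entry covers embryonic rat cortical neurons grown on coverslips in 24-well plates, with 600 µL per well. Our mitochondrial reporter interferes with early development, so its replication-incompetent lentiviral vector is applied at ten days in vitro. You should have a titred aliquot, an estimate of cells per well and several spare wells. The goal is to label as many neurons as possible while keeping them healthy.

Give hyaluronidase together with the vector. Neurons of this age are surrounded by a hyaluronan-rich mesh whose pores can be narrower than the particles, so vector alone leaves some transducible cells unlabelled. Polybrene is a poor remedy because it harms neurons.

1. Prepare fresh bovine testicular hyaluronidase at 90 U/mL in complete medium. Activity varies between lots, so calculate milligrams as required units divided by U/mg. For 10 mL from a 600 U/mg lot, weigh 1.5 mg.
2. Leave 400 µL of conditioned medium per well, minus the vector volume. This makes room for a threefold dilution of the stock.
3. Add 200 µL of warmed stock, then vector, and rock gently. The resulting 30 U/mL gives the best coverage without detectable extra death. Do not go higher: 100 U/mL can injure young cultures, and 300 U/mL kills most cells.
4. Leave enzyme and vector in place for at least 48 hours, so that digestion and entry proceed together. Neither preincubation nor washing is necessary. Afterwards, replace one-third of the medium twice weekly.
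5. Run sister wells at 0, 10 and 30 U/mL in parallel. The evidence rests on few replicates treated at 5–12 days, and the gain declines with age, so older cultures particularly need this check.
6. Stain spare wells with propidium iodide and Hoechst three and seven days after treatment to catch early and delayed death.
7. Seven days after treatment, divide the number of cells positive for both reporter and NeuN by all NeuN-positive cells. Counting every nucleus would include glia.
8. Compare morphology or physiology with and without enzyme, because hyaluronan affects neurites and synapses, and preservation of fine structure is untested. Lower or omit the dose if your readout changes, and handle all experimental groups alike.

Do not use the enzyme when your experiment requires intact perineuronal nets.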